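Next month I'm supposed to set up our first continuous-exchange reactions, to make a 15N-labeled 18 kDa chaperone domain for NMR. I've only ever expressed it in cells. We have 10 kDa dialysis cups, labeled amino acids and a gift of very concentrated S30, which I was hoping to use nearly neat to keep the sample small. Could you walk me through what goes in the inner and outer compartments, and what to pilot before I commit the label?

I'd use the S30 at about 10 to 15 mg/mL final, typically 30 to 40% of the reaction for ordinary extract and less for yours. Nearly neat extract leaves little room for reagents and can lower yield. You'll set the NMR volume by concentrating after purification.

Both compartments get 55 mM HEPES at pH 7.5, 1.2 mM ATP, 0.8 mM each other NTP, 80 mM creatine phosphate, 2 mM DTT, 70 µM folinic acid, 1 mM each amino acid, about 150 mM potassium acetate and 14 mM magnesium acetate.

Only the inside gets S30, plasmid (15 µg/mL), T7 polymerase (0.1 mg/mL), creatine kinase (0.25 mg/mL) and tRNA (0.2 mg/mL). Match the extract's buffer outside. Use 10 to 20 volumes of feed and shake overnight at 30 °C, with no bubbles under the membrane.

Pilot unlabeled at 50 to 100 µL:

- Try 10 to 20 mM magnesium and three extract concentrations, with a GFP control. If you try very dense extract and yield drops, test two and three times the NTPs and retune magnesium. Dense extract can need more, though with exchange the usual level may suffice.
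- Check soluble yield, and try 25 °C if it aggregates.
- Check the feed for leakage, switching to 3.5 kDa if needed.
- Purify it, watching for bound E. coli proteins. You need about 1.1 mg for 300 µL at 0.2 mM.

Avoid unlabeled glutamate and ammonium salts, and dialyze the S30, to prevent label dilution. Confirm your mix includes Asn, Gln, Cys and Trp, then check one small labeled run by mass spectrometry. If yield stays poor, use cells in 15N M9.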